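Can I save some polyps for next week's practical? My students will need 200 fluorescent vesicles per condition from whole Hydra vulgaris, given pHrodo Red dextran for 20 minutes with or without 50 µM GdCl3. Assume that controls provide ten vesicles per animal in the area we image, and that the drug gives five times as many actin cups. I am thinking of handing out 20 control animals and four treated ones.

Four treated animals could leave your class with roughly 40 vesicles where you expected 200. Under these conditions, gadolinium can greatly increase cups with no detectable increase in labeled vesicles. Nobody knows whether the extra cups fail to close or their vesicles escape detection. Your starting estimate is the control yield, so 200 divided by ten means 20 animals per condition. Rehearse the dextran incubation with and without drug, wash, anesthetize in 2% urethane and count puncta immediately, since urethane is cytotoxic. Hand out 20 of each unless rehearsals repeatably show more treated vesicles.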